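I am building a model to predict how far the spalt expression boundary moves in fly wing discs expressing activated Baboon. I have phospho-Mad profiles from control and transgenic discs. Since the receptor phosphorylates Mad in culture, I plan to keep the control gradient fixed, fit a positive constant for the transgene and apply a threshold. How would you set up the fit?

Let the native gradient shrink, or your model can only predict expansion. Excess Baboon can suppress that gradient, probably by taking Punt from Thickveins, while dSmad2 blocks its direct output. Within the driver's domain, fit background-subtracted profiles as P(x) = a × control(x) + b, where a is the surviving fraction and b is direct output. With a below one and b near zero, your threshold predicts a narrower or absent spalt domain. Titration is unproven, so compare Baboon plus Punt with Punt alone. Recovery supports it, though Punt might instead raise b.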